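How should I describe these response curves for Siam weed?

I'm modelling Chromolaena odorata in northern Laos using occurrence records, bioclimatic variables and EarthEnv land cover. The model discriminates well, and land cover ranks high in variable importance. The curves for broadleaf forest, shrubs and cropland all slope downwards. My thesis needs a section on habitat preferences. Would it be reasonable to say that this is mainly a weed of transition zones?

First map the largest class score in each pixel, C = max(p1, ..., pK), and see whether your suitable areas fall where it is low. Use all land classes, even those outside your model, and omit open water. Compare C at your records with C at background points, since there is no standard cutoff.

This matters because EarthEnv blends several maps, and its scores partly express how well they agree. Conflicting labels, which are common in cloudy mountains, leave no class with a high score. Your downward curves could simply be locating those conflicts, however good the AUC or variable importance.

If suitable sites do have low C, write something like, "The weed was predicted mainly in areas of uncertain land cover, where mixed vegetation, ill-fitting classes or mapping errors may be responsible." Transition zones remain possible, but you need ground observations or independent high-resolution images to show it. A diversity index built from those scores inherits the same ambiguity.

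Also try a climate-only fit and one substituting canopy structure for land cover, then compare predicted area, overlap and AUC.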